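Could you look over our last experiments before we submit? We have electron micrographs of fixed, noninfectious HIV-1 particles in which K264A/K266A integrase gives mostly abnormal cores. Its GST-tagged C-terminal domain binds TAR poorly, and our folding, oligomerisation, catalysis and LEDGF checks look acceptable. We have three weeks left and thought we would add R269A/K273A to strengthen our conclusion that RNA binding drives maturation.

Spend that time on INI1/SMARCB1. It uses the same residues as TAR, and your controls would miss its loss. Both double mutants weaken the two interactions similarly, so adding the second repeats the ambiguity.

In week one, purify His-SUMO-INI1(183–304) and the W235F and W235E control domains, which respectively keep and lose both interactions. Titrate wild type to find subsaturating conditions at about 100 mM NaCl.

In week two, run the decisive experiment: replicate Alpha assays against INI1 and biotinylated TAR in parallel. Calculate (mutant − background)/(wild type − background) for each. Claim selectivity only if RNA binding drops while INI1 binding stays with wild type and W235F. Also check that each partner competes the other off wild type, using an unrelated stem-loop as a negative control.

In week three, do full-length pull-downs, because INI1 loss for your mutant has been shown only with the isolated domain.

If both interactions fall, keep the micrographs and write that this surface is required for normal cores, leaving open which partner is responsible.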